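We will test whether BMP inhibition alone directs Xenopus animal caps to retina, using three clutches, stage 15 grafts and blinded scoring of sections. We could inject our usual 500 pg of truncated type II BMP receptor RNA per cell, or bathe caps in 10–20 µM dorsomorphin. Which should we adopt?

Review. Either way, a blocker defines the pathway's role, and its other actions get counted too. In binding assays, a competitor can similarly inflate apparent receptor binding, possibly by also displacing nonspecifically stuck antibody fragments.

Your receptor can suppress Activin/Nodal–Smad2 at doses that incompletely block BMP, probably through shared partners. Since dual blockade promotes retina, you might wrongly declare BMP inhibition sufficient.

Start with dorsomorphin, which can itself lower Smad2 activity at 30 µM. Experience varies among labs, so titrate either reagent against phospho-Smad1/5/8 and phospho-Smad2, keeping below the dose where the latter falls. The receptor may have no selective dose. For any extension beyond frog caps, compare with and without Activin/Nodal inhibition, because continuous dual blockade can repress eye-field genes in adherent human embryonic stem cells.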